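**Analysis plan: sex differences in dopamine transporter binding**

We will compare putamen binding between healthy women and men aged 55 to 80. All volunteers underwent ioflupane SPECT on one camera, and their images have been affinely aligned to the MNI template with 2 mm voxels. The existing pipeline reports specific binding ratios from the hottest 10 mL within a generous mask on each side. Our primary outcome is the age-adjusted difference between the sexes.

Comparing the existing ratios could mistake a head-size artifact for higher binding in women, whose heads are smaller on average. Striatal volume follows approximately intracranial volume^0.4, so affine alignment leaves smaller heads with disproportionately large striata. A constant 10 mL then covers a smaller, hotter fraction of the structure.

We will therefore average round(1250 × DET^0.6) hottest voxels per side. Here DET = |det(A[:3,:3])|, and A maps native to template coordinates in millimeters, without voxel-size scaling. Before extraction, we will verify that DET rises as head size falls and that the masks amply accommodate every count. Each average will be divided by reference uptake, and one subtracted. These ratios will enter the regression on sex and age.

As a check, we will regress binding on DET within each sex, before and after scaling, expecting a weaker positive association afterward. The exponent derives from whole-striatum MRI in older adults and may undercorrect the putamen. We will therefore interpret any small remaining sex difference cautiously.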